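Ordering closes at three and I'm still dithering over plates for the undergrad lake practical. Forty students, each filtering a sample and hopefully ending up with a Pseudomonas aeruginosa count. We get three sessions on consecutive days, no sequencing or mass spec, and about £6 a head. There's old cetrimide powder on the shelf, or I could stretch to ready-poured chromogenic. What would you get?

I'd get the ready-poured chromogenic, choosing one intended for water filtration with a read at about 24 hours, such as RAPID'P. aeruginosa. Beginners will find colour easier to score among lake flora, and it leaves a day for confirmation. Order 65 plates, checking the delivery date and that your £240 also covers membranes, oxidase strips and nutrient agar.

- On day one, filter 100 mL through 0.45 µm membranes, with one student in each pair doing 10 mL in case of crowding. Incubate RAPID'P. aeruginosa at 41.5 °C for lake water, or other brands as the insert directs.
- On day two, count the target colonies and streak a few onto nutrient agar at 42 °C. On RAPID'P. aeruginosa, include brown-tinged colonies alongside blue and green, or you may miss most real ones. Also restreak onto that agar at 41.5 °C (one plate per pair, up to eight streaks), since most lookalikes fail without the membrane while nearly all P. aeruginosa regrow.
- On day three, check growth, oxidase and colour on any chromogenic restreaks, then adjust the counts by the fraction that passed everything.

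If price or delivery rules that out, cetrimide is workable, provided the powder flows freely and a trial plate grows your control strain. Add glycerol (usually 10 mL/L) and ideally nalidixic acid (15 mg/L), then read at 24 and 48 hours at 37 °C. Other pseudomonads fluoresce too, so late colonies may have to remain presumptive.

Clean lakes often give zeros, so prepare a bottle spiked to about 50 CFU per 100 mL, plus a sterile blank. P. aeruginosa is Hazard Group 2, so check that your risk assessment covers students subculturing it.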